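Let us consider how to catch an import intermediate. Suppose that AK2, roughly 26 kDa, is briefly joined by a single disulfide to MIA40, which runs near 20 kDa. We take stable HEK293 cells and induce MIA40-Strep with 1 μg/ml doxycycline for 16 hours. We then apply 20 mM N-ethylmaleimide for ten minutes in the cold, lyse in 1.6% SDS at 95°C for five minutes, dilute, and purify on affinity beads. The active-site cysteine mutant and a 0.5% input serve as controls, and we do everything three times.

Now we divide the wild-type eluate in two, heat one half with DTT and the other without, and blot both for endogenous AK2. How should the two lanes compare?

I start with what survives the preparation. N-ethylmaleimide blocks free thiols and limits disulfide shuffling, while hot SDS breaks noncovalent contacts but leaves disulfides intact. After dilution, the Strep tag can still bind, so recovered AK2 should be essentially the fraction covalently joined to MIA40.

Could the tag or induced expression create that link? Extra MIA40 may increase the amount captured, so I would not infer natural occupancy from band strength. But a wholly artificial association would require a small tag or greater abundance to produce a new, active-site-dependent reaction. That seems unlikely for AK2, a disulfide-containing intermembrane-space protein of the kind MIA40 normally oxidises. The cysteine mutant checks active-site dependence, although it cannot exclude overexpression effects. Either way, abundance would not change how the adduct responds to DTT.

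I therefore expect the lane without DTT to show AK2 at roughly 46 kDa, perhaps somewhat displaced by the tag and branched shape, with little or no free AK2. With DTT, that band should disappear and AK2 should run near 26 kDa, alongside the input monomer. The released MIA40 will be invisible to this antibody. Both signals may be faint because the intermediate is brief, and both should be largely absent from the mutant eluate.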